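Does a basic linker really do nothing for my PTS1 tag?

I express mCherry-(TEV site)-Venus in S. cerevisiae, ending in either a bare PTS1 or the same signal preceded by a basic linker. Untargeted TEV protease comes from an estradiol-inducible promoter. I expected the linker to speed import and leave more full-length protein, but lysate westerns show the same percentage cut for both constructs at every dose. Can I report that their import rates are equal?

Reporting equal rates could erase a difference of around tenfold in how much reporter gets imported before being cut. Your blot measures import only if cutting stops at the peroxisomal membrane. Pex5 delivers folded cargo along with bound partners, so TEV probably enters on your reporter and finishes the job inside. A lysate pools both kinds of cleavage, and neither an import-deficient strain nor a lysis control excludes the internal kind.

Fortunately, mCherry records the order of events. Severed before import, it is stranded in the cytosol. Severed afterwards, it stays in the organelle. You can read that record with your existing strains.

1. Keep reporter expression constant and span about a hundredfold in protease expression. Add a strain without protease.
2. Take confocal images. Confirm that Venus is punctate everywhere and mCherry is punctate without protease. Those puncta alone say little about speed.
3. Choose one dose for both tags at which cytosolic and punctate mCherry are measurable.
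4. Mask peroxisomes using Venus. Subtract background, then divide mean mCherry brightness in the masks by that in the cytosol to get B.
5. Calculate the fraction imported before cleavage, f = Bv/(Bv + 1 − v). Here v is the peroxisomal fraction of cell volume, for which 0.0085 is a literature estimate. Prefer the higher f, treating it as approximate because peroxisomes are barely resolved and their volume depends on growth conditions.

Protease entry is inferred and has not been shown directly, so check the ranking independently. Put each tag on VioE, leave VioA and VioB cytosolic, and measure prodeoxyviolacein against matched pex5Δ strains at several expression levels. Less pigment means better sequestration, because VioE's substrate crosses the membrane poorly.

Finally, retest on your real cargo. Nearby basic residues generally help, but the residues ahead of the signal can change with the fusion.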